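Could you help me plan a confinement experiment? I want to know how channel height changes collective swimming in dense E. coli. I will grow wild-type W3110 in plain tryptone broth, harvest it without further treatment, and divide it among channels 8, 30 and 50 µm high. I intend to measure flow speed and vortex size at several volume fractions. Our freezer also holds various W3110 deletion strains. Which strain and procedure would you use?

Use your wild type. Strain choice becomes a concern when cells are lengthened with cephalexin, because the drug can strongly increase clumping and make a difference in stickiness look like an effect of length. For that comparison, one starts with the Antigen 43 deletion, Δflu. Your cells receive no drug, and the same population goes into every channel. Untreated Δflu resembles its parent in collective motion, so switching would gain you little.

1. Grow W3110 in tryptone broth at 34 °C to an OD600 of 0.7. Keep the harvest point constant so that cell size and motility are comparable between days.

2. Wash the cells in motility buffer and concentrate them. Resuspend gently, since rough handling can break flagella.

3. Dilute a small sample and measure swimming speed. This gives you a reference for each day's culture.

4. Prepare your volume fractions from one concentrated stock. Split each dilution among the three heights, so that height is the only thing changing within a set.

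5. Load the channels and let the loading flow stop. Use the same short delay before each movie, because dense suspensions use up oxygen, and vary the order in which you film the heights.

6. Film at mid-height, away from the side walls, with the same temperature, magnification and frame rate throughout.

7. Calculate velocity fields by image velocimetry and subtract any uniform drift. Take the root mean square velocity as flow speed, and use the decay of the spatial velocity correlation to estimate vortex size.

8. Repeat with independent cultures, treating each culture as one replicate.

Plot both quantities against volume fraction, with one curve for each height. Read the differences at matched volume fraction as effects of confinement, and carry out the whole series in ordinary W3110.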